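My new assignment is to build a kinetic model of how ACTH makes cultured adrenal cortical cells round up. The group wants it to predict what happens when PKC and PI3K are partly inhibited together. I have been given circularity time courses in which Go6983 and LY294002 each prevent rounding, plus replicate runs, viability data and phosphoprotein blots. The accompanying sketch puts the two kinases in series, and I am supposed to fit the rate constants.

Every prediction will inherit that sketch, and each kinase in it rests on one compound. Go6983 and LY294002 both reportedly affect L-type calcium channels. A model with one channel and neither kinase might fit equally well. The controls cannot choose between them, since a drug can reproducibly inhibit its kinase in healthy cells while preventing rounding through another protein. Before fitting, I need to settle which nodes belong.

1. I will list both drugs' known off-targets at the concentrations used and mark overlaps. I will also check for functional L-type channels in these cultures, since without them that explanation is out.
2. My top request is an unrelated inhibitor for each kinase: wortmannin at up to 1 µM, and a PKC pseudosubstrate with suitable isoform coverage. I would drop other pathways to make room.
3. I will ask for nifedipine and diltiazem in separate wells, so that two drug classes test the channel.
4. Each drug needs a titration with and without ACTH. If rounding yields only far above the dose that inhibits the kinase, I will suspect another target.
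5. Activators should go on alone. PMA probes PKC, apart from atypical isoforms, while forskolin and 8-bromo-cAMP probe the canonical ACTH route. These tell me about sufficiency only.
6. Any negative result needs proof that the drug worked to the last frame. For wortmannin, which decays in medium, that means fresh additions and phospho-Akt checks.
7. I will score ACTH-induced gene expression separately. If it survives while rounding fails, the receptor is probably still signalling and the model needs branches.

A kinase becomes a required node only when independent perturbations agree. If the second inhibitor suppresses it and rounding continues, I will treat the first hit as probably off-target. A channel node must earn its place too, because high blocker doses hit other things. I would want knockdown and calcium entry measurements under both kinase inhibitors. Meanwhile, I can model drug sensitivity, with the targets left unnamed.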